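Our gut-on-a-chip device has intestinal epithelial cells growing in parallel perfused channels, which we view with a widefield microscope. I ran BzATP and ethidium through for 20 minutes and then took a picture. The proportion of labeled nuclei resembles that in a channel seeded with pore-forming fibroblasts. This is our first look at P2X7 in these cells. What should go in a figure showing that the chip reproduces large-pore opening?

The key panel is one you still need to collect, showing uptake of a larger dye. Cells can label with ethidium as often as your fibroblasts and still exclude TO-PRO-3, so the present picture cannot establish the large pore.

Perfuse the two dyes through separate channels of each cell type, with vehicle, BzATP, or BzATP plus a selective antagonist. Keep flow and pH matched at 37°C, and film at intervals of a few seconds for at least 20 minutes. Ignore detaching cells. For each dye, plot the percentage above the vehicle mean plus three standard deviations against time since the agonist reached the cells. Mark the onsets, because a late response can catch up by the last frame.

If both dyes enter and the antagonist suppresses them, the figure supports your claim. If TO-PRO-3 enters only fibroblasts, describe ethidium permeability without detectable large-pore opening in those conditions, and try a longer exposure. If it enters neither, check delivery and detection. Evidence for this discrepancy comes from a different epithelium, so yours could go either way.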